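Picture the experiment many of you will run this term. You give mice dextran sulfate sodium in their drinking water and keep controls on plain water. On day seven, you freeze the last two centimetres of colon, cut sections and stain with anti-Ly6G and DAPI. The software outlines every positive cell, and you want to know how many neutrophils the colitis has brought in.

Report that total and you will have called epithelial cells neutrophils. Distal colonocytes make abundant Ly6G RNA and protein even in healthy mice, whereas proximal epithelium makes little or none. Subtracting your controls won't rescue you, because colitis can expand or destroy those colonocytes. So stain for neutrophil elastase and EpCAM, set the EpCAM-positive cells aside first, and count the elastase-positive cells that remain. The evidence comes from a narrow range of mice, so check your own controls, where the neutrophil count should be close to zero.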